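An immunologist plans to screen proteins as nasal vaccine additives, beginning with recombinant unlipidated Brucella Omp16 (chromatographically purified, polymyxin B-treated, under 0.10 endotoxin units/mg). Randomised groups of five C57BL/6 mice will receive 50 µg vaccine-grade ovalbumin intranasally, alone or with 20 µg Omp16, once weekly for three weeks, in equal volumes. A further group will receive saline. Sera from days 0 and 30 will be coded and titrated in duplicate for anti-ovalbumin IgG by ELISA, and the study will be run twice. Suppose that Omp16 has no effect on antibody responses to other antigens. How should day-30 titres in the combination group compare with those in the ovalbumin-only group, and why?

My first thought is about what enters the nose along with Omp16. A recombinant protein can carry endotoxin, which is a good mucosal adjuvant and could raise titres even if the protein did nothing. But 20 µg at under 0.10 units/mg delivers less than 0.002 units per dose, roughly 0.2 pg of lipopolysaccharide. I would expect nasal adjuvant effects to need nanograms to micrograms, so even substantial under-reading by the assay would leave a wide margin. The ovalbumin is vaccine grade and common to both groups. Other bacterial products escape the endotoxin assay, but chromatography should leave only traces, and this construct lacks the lipid anchor that would stimulate TLR2.

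Next I wonder about the clean-up reagent, since polymyxin B can itself activate mast cells and act as a mucosal adjuvant. That would probably take microgram amounts, comparable to the protein dose. It is normally used immobilised on resin, and trace leaching would fall far short.

Finally, could the added protein change delivery by coating tubes and tips, sparing ovalbumin from adsorption? At 50 µg in a nasal-sized volume, ovalbumin is at milligrams per millilitre, so surface losses are negligible either way. Equal volumes also keep drainage into the lungs comparable.

I therefore expect day-30 anti-ovalbumin IgG titres to be about the same in both groups, within mouse-to-mouse scatter, in both runs. They should be low, at or modestly above saline and day-0 values, because soluble ovalbumin is a weak nasal immunogen and nothing in the Omp16 preparation is likely to supply the missing stimulus.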